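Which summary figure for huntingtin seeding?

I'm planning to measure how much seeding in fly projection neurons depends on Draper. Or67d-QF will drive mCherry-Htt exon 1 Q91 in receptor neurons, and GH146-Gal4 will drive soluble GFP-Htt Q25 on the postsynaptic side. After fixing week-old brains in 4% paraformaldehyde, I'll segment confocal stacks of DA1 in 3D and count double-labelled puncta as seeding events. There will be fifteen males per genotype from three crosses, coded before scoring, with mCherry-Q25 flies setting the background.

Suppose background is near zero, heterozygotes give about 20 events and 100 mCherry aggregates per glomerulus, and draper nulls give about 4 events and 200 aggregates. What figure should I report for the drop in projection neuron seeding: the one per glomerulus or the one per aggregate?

The two figures answer different questions. Per glomerulus, events fall from 20 to 4, an 80% drop. Per aggregate, they fall from 0.20 to 0.02, a 90% drop. Draper also clears aggregates, so the doubled denominator is itself a consequence of the mutation. Dividing by it assumes that the extra, uncleared aggregates are equally available as seeds, which these counts cannot establish.

If the conclusion proved wrong despite clean controls, one unseen step would be assigning puncta to cells. Should GH146-Gal4 express GFP in glia, Draper-dependent glial seeding would pass for neuronal transfer, and Q25 flies would not reveal it. However, glia would have to supply much of the 16-event difference, whereas GH146 labelling in the antennal lobe is well characterised and dominated by projection neurons. That is unlikely within DA1.

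Chance overlap between mCherry aggregates and GFP-filled dendrites would also escape a control lacking aggregates. Requiring a distinct GFP punctum in 3D limits this, and overlap should rise with aggregate load. The nulls have twice the load but only four events, so any such error is small and would understate the drop.

Report the per-glomerulus figure: about 80% fewer seeding events, or a fivefold reduction, in draper nulls relative to heterozygotes, with the fly as the unit. Give the doubling of mCherry aggregates alongside it, since it shows that seeding fell despite more aggregated material. The 90% figure belongs only as a labelled secondary ratio.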